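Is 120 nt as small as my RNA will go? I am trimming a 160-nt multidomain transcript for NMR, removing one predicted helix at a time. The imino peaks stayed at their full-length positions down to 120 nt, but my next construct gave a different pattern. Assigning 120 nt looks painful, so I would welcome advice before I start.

Keep cutting beyond the construct that failed. Stranded helix halves can pair incorrectly, and removing them may bring the native fold back. Ignore predicted boundaries and shorten in 10-nt increments, first at both ends together and then unequally, comparing imino spectra with full length under matched conditions. Wherever neighbouring lengths differ, even two bad ones, move one end a nucleotide at a time, since one residue can determine folding. Pick the smallest with all core signals and no extras. Evidence is sparse, so verify yours with an imino NOESY overlay.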